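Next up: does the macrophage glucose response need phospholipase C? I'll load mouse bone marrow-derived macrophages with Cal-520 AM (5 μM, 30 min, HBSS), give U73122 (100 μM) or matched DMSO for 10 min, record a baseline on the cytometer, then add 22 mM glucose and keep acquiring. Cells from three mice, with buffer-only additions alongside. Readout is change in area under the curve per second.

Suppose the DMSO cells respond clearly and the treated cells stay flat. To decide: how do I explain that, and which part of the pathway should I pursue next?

A macrophage in this experiment spends ten minutes in 100 μM U73122, roughly ten to a hundred times the usual concentration, before anything is recorded. The lipophilic compound accumulates in its membranes and, near its solubility limit, may make them leaky to calcium or dye. Matched DMSO reproduces none of this. Membrane damage is credible at this dose, although the scaffold is only part of the problem.

U73122 also carries a reactive maleimide that modifies thiols on many proteins. Even at around 10 μM it can inhibit the ER calcium pump, release stored calcium and interfere with channels. During the wait, the cell may therefore empty its stores or settle at an elevated calcium level. By the time glucose arrives, it may be unable to respond by any route. Subtracting or normalizing to baseline hides this history, and buffer additions look flat either way. Such effects are likely at 100 μM and could abolish the whole response.

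The flat trace thus cannot establish a need for phospholipase C, and it does not yet justify pursuing IP3 receptors or an upstream receptor. The next step is to titrate U73122 over roughly 0.5 to 5 μM, recording raw fluorescence from drug addition onward with a viability dye. Thapsigargin in calcium-free buffer should confirm filled stores, ionomycin a responsive dye, and ATP or UTP effective blockade of phospholipase C signalling. U73343 controls for the scaffold but not for thiol reactivity. If glucose responses disappear while stores remain intact, and IP1 measurement or knockdown agrees, the phospholipase C and IP3 branch becomes worth pursuing.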